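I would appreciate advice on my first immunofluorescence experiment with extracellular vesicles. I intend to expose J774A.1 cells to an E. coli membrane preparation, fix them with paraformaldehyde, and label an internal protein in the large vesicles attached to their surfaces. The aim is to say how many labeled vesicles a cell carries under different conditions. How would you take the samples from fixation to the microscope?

Build the procedure around keeping the vesicles on the cells. Fixation does not secure them: as little as 0.01% SDS combined with 0.004% Triton X-100 removes them and leaves pits behind. A borrowed staining recipe could therefore erase much of what you hope to count.

1. Fix for 45 minutes at 37 °C in 4% paraformaldehyde in PBS, and rinse softly. Never shake the samples or aim a pipette at the cells.
2. Combine 9.79 mL of PBS with 150 µL of 0.1% SDS and 60 µL of 0.1% Triton. Measure carefully, as these final concentrations, 0.0015% and 0.0006%, are the key to the plan.
3. Apply this for 8 minutes at room temperature, followed by one careful PBS wash.
4. Block in 5% bovine serum, wash, and give the primary and secondary antibodies an hour each in PBS. Omit detergent from all these solutions and washes.
5. Mount with DAPI and collect confocal images.

Many vesicles will remain and stain, but a substantial, unknown share will be gone. Give every condition identical handling, and state your results as "at least this many vesicles per cell."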